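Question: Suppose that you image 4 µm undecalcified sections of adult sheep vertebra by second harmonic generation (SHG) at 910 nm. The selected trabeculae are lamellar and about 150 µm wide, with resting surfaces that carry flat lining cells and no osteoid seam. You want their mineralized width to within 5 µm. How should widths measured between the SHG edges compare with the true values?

Model answer: The outline of one substance is being used to locate another, which fails wherever the first extends beyond the second. Forming bone is such a place. There, deep unmineralized osteoid can give stronger SHG than mature bone despite its sparse fibrils, perhaps because mineral dims the signal, and the bright edge lies roughly 8 µm outside the mineral.

That error requires a layer of osteoid, and these resting surfaces have no seam. Collagen and mineral end together, to well within the stated tolerance. The measured widths should therefore agree with the true ones. Trace the SHG edges in the ordinary way and report the distance between them.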